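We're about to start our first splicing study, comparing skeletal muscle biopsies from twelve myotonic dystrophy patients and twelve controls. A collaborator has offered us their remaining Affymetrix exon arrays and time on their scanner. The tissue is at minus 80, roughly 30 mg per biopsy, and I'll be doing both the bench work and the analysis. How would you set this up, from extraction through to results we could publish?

I'd use the arrays if they are in date and labeling reagents are available, then confirm by RT-PCR. Twelve per group should reveal the large changes in myotonic dystrophy. If you can afford it, though, paired-end RNA-seq at 60 to 100 million read pairs measures junctions directly and may cost little more than array reagents.

1. Match groups for muscle, age and sex, and record DM1 or DM2, repeat length and strength. Balance patients and controls across every processing batch.

2. Practice on spare muscle first. Homogenize each biopsy straight from frozen in 1 mL TRIzol with a bead mill, then clean up on a column with DNase. Expect several micrograms, less from fatty tissue, and aim for RIN 7 or above.

3. Before using any arrays, check ATP2A1 exon 22 and INSR exon 11 by RT-PCR. Both should show more skipping in patients.

4. Label about 100 ng with the WT PLUS kit, since 3' labeling kits are unsuitable. Hybridize for 16 hours at 45°C, and confirm beforehand that your collaborator's fluidics station works. Keep RNA aside for validation.

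5. Run RMA and DABG in Affymetrix Power Tools on core probesets, and check PCA for outliers. Use RMA for gene values too, since the alternative of PLIER for exons with IterPLIER for genes can make expression changes look like splicing. Keep genes expressed in both groups and probesets detected in at least half of either group, removing cross-hybridizers.

6. Test with limma's diffSplice, including batch, at an FDR below 0.05. Check that exon changes relative to their gene don't track gene fold change. Plot each candidate and be wary of genes changing over twofold, a major source of false hits.

7. Validate 15 to 20 events with flanking primers and capillary electrophoresis. Report percent inclusion, including the failures, and relate it to strength.

For publication, deposit the CEL files in GEO and compare your hits with existing myotonic dystrophy datasets. Many events are already known, so independent patients or clinical correlations will strengthen the paper. If possible, include another muscular dystrophy in the validation to separate specific changes from general muscle damage.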